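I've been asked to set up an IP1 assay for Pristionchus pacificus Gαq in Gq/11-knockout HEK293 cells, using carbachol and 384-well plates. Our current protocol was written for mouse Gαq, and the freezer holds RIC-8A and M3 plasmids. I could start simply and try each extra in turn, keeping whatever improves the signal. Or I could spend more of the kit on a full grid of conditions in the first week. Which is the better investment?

The stepwise route assumes that I can see each improvement. But I'm starting from conditions tuned to a strong responder, and a weaker one could improve considerably while staying under the detection limit. I remember that some hydrogenase complexes give no band on gels stained under dilute hydrogen, probably because they need more of it. A blank doesn't tell you how near you are.

If my worm protein starts that low, each useful plasmid could look useless. I'd discard both and blame the clone.

Heterodera Gαq can behave exactly this way, silent with RIC-8A or extra M3 but responsive with the two together. Folding and receptor coupling may be separate bottlenecks. Other labs' experience is uneven, and I don't know about Pristionchus, so I need to find out directly.

I'll run the grid: neither, each and both, all paired with no-Gαq controls. The complete mix gets 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg vector per 10 cm dish. I'll keep a condition only if it rises with carbachol and beats its control in three separate transfections.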